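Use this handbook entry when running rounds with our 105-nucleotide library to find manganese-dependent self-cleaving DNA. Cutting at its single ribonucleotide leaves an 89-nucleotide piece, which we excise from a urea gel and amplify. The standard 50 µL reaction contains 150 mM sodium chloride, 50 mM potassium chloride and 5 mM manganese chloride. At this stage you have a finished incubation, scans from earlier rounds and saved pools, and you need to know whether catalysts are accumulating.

Never add the reaction straight to loading buffer. Its salts can fold uncut guanine-rich strands tightly enough to resist urea and travel with the product, allowing them to overrun the pool.

1. Add 1 µL of 0.5 M EDTA. This twofold excess over manganese stops the reaction and limits RNA hydrolysis at high temperature.
2. Precipitate with ethanol and rinse the pellet with 70% ethanol. EDTA does not remove sodium or potassium, and either can sustain folding.
3. Redissolve in loading buffer made with 7 M urea and EDTA. Add no salt, since even lithium and ammonium support the fold.
4. Finish setting up the gel before heating anything. A few minutes of cooling can let much of a susceptible sequence refold if salt remains.
5. Heat at 90 °C for five minutes and load immediately. This is the step to guard most closely, because a warm gel may not undo a fold. Reheat any delayed sample.
6. As soon as a product band appears, assay the pool with a different label on each side of the ribonucleotide. Cutting separates the labels, while folding keeps them together and yields no small fragment. Growth over rounds and manganese dependence fit either explanation.
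7. Elute some of the band, heat it without salt and rerun it at once with size markers. Material that returns to 105 nucleotides was intact.
8. Run a ribonucleotide-free version with the workup that first produced the band. A fast band in this lane cannot come from RNA cleavage.
9. Inspect any sequences for conserved guanine runs. They justify suspicion but not rejection, as true catalysts may contain them.
10. If folded strands predominate, go back to an early pool and follow steps 1–5, because later pools may have lost the catalysts.

The separate benefits of chelation and precipitation are untested, so keep both and rely on steps 6–8 to check your pool.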